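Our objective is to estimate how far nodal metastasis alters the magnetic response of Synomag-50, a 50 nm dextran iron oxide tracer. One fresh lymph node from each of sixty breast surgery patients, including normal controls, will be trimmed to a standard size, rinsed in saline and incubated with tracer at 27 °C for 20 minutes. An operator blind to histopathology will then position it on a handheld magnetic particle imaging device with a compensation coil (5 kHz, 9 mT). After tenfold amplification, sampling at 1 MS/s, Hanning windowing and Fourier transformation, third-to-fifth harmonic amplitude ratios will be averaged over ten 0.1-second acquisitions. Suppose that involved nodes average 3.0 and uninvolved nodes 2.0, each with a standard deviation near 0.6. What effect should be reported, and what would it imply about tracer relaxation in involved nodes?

We can start with timescales. A 50 nm particle in water has a Brownian relaxation time of roughly 40 microseconds, close to the drive's 32 microseconds per radian. Hindering rotation should therefore alter the spectrum, typically suppressing the fifth harmonic more than the third.

Could low uptake leave us measuring noise? A noise floor pulls the ratio towards one, but to turn a true 3.0 into 2.0, it would have to exceed the fifth harmonic itself, mainly in uninvolved nodes. With a strongly responding tracer against a compensated detector and frequency bins of 10 Hz, that seems unlikely, and we would see it in the spectra already collected. Above that floor, the amount of iron cancels from the ratio.

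We should also ask where the tracer sits. In 20 minutes it diffuses roughly 0.15 mm at most, so we sample the accessible outer tissue. That limits the interpretation without changing the measured contrast.

We report a difference of 1.0, or 50%, with Cohen's d near 1.7. Assuming about thirty nodes per group, the 95% interval for the difference is roughly 0.7 to 1.3. This large effect is consistent with slower relaxation of tracer retained by involved nodes, although it does not distinguish viscosity, confinement and binding.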